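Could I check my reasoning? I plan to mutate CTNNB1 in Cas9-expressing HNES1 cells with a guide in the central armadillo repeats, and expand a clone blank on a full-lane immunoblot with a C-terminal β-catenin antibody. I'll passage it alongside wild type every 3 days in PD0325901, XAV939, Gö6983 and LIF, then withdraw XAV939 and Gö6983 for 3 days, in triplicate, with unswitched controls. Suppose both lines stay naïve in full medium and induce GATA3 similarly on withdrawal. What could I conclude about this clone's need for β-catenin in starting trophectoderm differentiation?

My first question is whether a blank blot really means no functional β-catenin. Edited genes can still make protein by skipping an exon or restarting translation downstream. But those products would normally keep the C-terminus, so I'd expect your antibody to reveal them as smaller bands on the full lane. The product it would miss is an N-terminal fragment ending near the cut. That fragment would lack the later armadillo repeats and the C-terminal transactivation domain, and its transcript would probably undergo nonsense-mediated decay. To rescue signalling, a hidden protein would have to be undetectable yet still bind TCF and activate transcription despite damage to its binding core. I think that is unlikely, although sequencing both alleles would document the lesion.

Next I wonder whether plakoglobin could cover for the loss. It can replace β-catenin at cadherin junctions, which may help the colonies hold together, but it is a poor substitute in Wnt-driven transcription. Even if it supports adhesion here, the cells would still be responding without β-catenin, so the answer for this protein stands.

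Finally, I ask whether the switch is a fair test, since removing XAV939 can allow β-catenin to accumulate. Tankyrase inhibition also stabilises angiomotins and restrains YAP, so withdrawal under continued MEK inhibition offers a plausible route to GATA3 without β-catenin. The unswitched controls and the retained naïve state would show that the clone responded to withdrawal and had not already drifted into differentiation.

I would therefore conclude that this clone does not need β-catenin to start trophectoderm differentiation, as read by GATA3 induction after three days in PD0325901 and LIF. It also does not need it to stay naïve in full medium over the passages tested. I would keep the claim to initiation, since later trophoblast maturation hasn't been examined.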